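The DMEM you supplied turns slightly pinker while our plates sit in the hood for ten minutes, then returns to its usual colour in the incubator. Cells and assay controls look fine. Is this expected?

Yes, that's expected, and you can carry on using the medium. DMEM is buffered with bicarbonate, which depends on the CO2 in the incubator to hold its pH. In the hood, CO2 escapes, the pH rises a little, and the phenol red turns pinker. Back in the incubator, CO2 dissolves again and the colour returns. Ten minutes is routine handling for most cells, and yours and the controls look fine.

The change shows fastest in small volumes, so you may notice it most in 96-well plates. A few habits keep it small:

- Take out only the plates you're about to handle, and keep their lids on between steps.
- Keep the bottle tightly capped and warm only what you need, since a part-empty bottle also loses CO2 and gets pinker over time.
- If you later need 30 minutes or more outside the incubator, use medium with 10 to 25 mM HEPES, after checking that it suits your cells and assay.

It would only need a closer look if plates stayed pink or purple after an hour or two back inside, in which case check the incubator's CO2 level and gas supply first.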